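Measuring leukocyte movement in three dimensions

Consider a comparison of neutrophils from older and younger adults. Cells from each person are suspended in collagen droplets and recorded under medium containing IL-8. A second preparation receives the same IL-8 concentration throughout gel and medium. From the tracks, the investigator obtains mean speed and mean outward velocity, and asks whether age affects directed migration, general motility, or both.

These two properties require different comparisons. Stimulated motility is the second preparation's speed minus that of unstimulated droplets. Directed migration is the first preparation's outward velocity minus the unstimulated value, which should be approximately zero. Supplying IL-8 solely in the gel should reverse the direction.

The second preparation is an unreliable directional blank, because adsorption to collagen may leave free IL-8 higher outside. Deducting its drift can remove genuine chemotaxis, proportionally most in poor responders. Since observations are few and the mechanism is hypothetical, investigators should measure and report this drift for each donor.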